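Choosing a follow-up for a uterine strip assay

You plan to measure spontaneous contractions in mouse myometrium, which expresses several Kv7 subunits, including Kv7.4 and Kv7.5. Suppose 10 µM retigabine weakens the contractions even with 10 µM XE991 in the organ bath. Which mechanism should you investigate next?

The reflex is to exclude Kv7, but that treats a customary dose as a total block. Cloned Kv7.3/Kv7.5 keeps substantial current at this dose, which retigabine alone raises past baseline, plausibly owing to Kv7.5's weak response to XE991. Cloned Kv7.4 remains largely inhibited.

Because laboratories report differing outcomes, check isolated uterine myocytes. At a physiological voltage, measure Kv7 current during vehicle, after XE991 reaches its full effect, and during combined treatment. If current revives, continue investigating Kv7. If it stays virtually eliminated while contractions weaken, pursue another mechanism.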